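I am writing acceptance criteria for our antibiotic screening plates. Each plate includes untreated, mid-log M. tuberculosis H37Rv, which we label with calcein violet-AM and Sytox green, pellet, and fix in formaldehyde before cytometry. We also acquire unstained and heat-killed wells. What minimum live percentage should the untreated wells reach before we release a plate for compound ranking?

Most people would allow for poor dye uptake and fixation damage, and pass plates at 60–70%. That would admit ageing cultures, whose cells turn double-positive. Calcein actually loads well, and both dyes withstand fixation.

Draw your live polygon with its calcein threshold set by unstained cells and its Sytox edge enclosing the stained, untreated live cluster. Expect about 90–95% calcein-only and 0–5% Sytox-only. Set a provisional minimum near 90%, and check gates and culture age when plates fail. These expectations come from one laboratory, so confirm your cutoff with independent fresh cultures.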